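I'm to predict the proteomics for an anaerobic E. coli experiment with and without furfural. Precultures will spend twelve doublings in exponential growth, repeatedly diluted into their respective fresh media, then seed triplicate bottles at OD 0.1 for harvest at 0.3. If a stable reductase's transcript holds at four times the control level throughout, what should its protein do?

Less than two doublings separate transfer from harvest, so the cells will still reflect wherever they came from. That distorts a result when the earlier conditions differ from the test. A stationary, untreated overnight can induce aldehyde enzymes more than its treated partner, and may pass on enough to hide induction, even with matched media and no telltale stationary-phase genes.

But my inocula will have been growing steadily under test conditions. Twelve doublings dilute any original stock about four thousandfold, so even a twentyfold starting level leaves an excess of roughly half a percent. The third of the harvest that comes from the inoculum will already have the appropriate composition.

I'll predict about fourfold more protein, assuming equal translation per transcript and similar growth rates. We can harvest at 0.3 as planned and compare the two ratios directly.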